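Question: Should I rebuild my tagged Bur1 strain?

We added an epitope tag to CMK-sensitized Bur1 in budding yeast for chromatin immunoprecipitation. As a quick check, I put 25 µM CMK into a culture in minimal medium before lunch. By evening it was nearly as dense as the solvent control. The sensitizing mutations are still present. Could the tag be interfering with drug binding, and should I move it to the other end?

Best answer: Final density adds up all growth since dosing, including growth after inhibition wears off. With CMK in liquid, that rebound can begin within a cell cycle, whereas plates can suppress growth for days.

Before recloning, spot serial dilutions of your strain and the unsensitized parent on 10 µM CMK agar and DMSO agar. If CMK selectively prevents your strain from forming colonies over two to three days, it responds.

For your chromatin cultures, confirm reduced Rpb1 linker phosphorylation at 15 minutes, and try redosing every 20–30 minutes for longer treatments. Results across labs are inconsistent, so blot later samples too.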